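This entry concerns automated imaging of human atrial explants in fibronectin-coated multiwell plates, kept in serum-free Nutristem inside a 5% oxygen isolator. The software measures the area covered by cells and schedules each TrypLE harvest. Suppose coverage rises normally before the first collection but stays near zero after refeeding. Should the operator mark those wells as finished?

Coverage reflects cells that stay attached, so it can be near zero while the tissue is still releasing them. Serum-free atrial explants in an isolator yield very little after their first enzymatic harvest if merely refed, probably because the enzyme strips the coating. Reapplying fibronectin gives a robust second harvest. After collecting, treat the surface with 10 µg/mL fibronectin in saline for 30 minutes, replace that with complete serum-free medium and resume imaging. Suspect poor adhesion before retiring bare wells, and make recoating standard from the first collection onward.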